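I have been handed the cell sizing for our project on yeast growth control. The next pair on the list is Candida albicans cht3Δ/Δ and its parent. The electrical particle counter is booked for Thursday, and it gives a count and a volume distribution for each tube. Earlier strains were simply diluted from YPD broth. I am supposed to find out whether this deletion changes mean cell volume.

Without Cht3, daughters stay attached in YPD broth, so I would be sizing whole clusters. Sonication may not free them, but growth on nutrient-poor Winge agar should avoid the problem. I will grow both strains on that agar at 30°C for 24 hours, restreak for another 14 hours at 30°C, and wash the cells straight into PBS, with no broth afterward. Support for this is only qualitative, so I will check under the microscope that both are mostly singles and budding pairs. My volumes will describe plate-grown cells.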